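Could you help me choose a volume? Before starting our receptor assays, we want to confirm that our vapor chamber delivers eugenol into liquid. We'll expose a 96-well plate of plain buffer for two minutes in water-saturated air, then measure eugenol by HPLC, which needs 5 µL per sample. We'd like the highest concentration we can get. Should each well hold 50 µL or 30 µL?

Running short of sample is no concern, since either volume supplies your 5 µL several times over.

I did pause at the idea of shrinking a liquid layer to improve delivery. When that liquid also sustains a living detector, the detector can lose more than the delivery gains. Receptor cells read with GloSensor behave this way: expect only about a third of the peak at 20 µL that you would get at 50 µL, possibly through drying, osmotic stress or loss of substrate. That is why those assays should start at a constant 50 µL.

But this penalty needs cells or a reporter in the well, and you have only buffer. Your detector is the HPLC, which works equally well whatever the depth was. The ordinary transport argument therefore holds, with about the same surface feeding less liquid. Use 30 µL.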